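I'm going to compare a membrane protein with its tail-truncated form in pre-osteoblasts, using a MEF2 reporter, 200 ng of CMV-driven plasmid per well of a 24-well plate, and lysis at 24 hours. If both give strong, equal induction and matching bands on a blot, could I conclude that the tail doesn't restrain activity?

That would be a tie between proteins present in great excess, and a system already driven hard has little room to register more. The receptor P2Y1 is an example: at high expression, its spontaneous activity recruits so much of a partner protein that a stimulating drug seems inert.

Removing the tail is your stimulus. Abundant full-length protein may leave it nothing to add, so you could overlook a real brake, however well the bands match.

You couldn't draw that conclusion, then. Variants differing about threefold can look equal in these cells after a day, probably from saturation, even with indirect signalling. Lyse at around 9 hours with 100 ng, or titrate upward from 6 ng in doublings, holding total DNA steady. Interpret a tie only where both forms beat the neutral control and still respond to more plasmid or time.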